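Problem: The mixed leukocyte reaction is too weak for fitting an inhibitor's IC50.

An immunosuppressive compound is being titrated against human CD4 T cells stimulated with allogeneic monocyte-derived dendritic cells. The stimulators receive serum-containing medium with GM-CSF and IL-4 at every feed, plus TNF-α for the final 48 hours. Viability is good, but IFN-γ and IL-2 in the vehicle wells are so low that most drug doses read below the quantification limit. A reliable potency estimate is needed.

The final feed supplies IL-4 together with TNF-α. IL-4 opposes maturation by this stimulus, leaving less CD86 and HLA-DR on the stimulators, and T cell cytokine output can fall to a half or a third. Constraining the curve fit cannot recover that lost range.

Remake the stimulators as follows.

1. Recover the immature cells, including those in suspension, and centrifuge away the old medium.
2. Give them two or three large washes in RPMI without cytokines. Merely omitting IL-4 from the feed leaves a residue, and even 1 ng/mL suppresses the maturation marker CCR7.
3. Incubate for 48 hours in IL-4-free RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α.
4. Check CCR7, CD25 and CD83 against immature cells. CD83 alone can pass a poorly matured batch.

Support for this remedy is narrow, and its size depends on the donor. Compare vehicle wells using one donor's stimulators matured with and without IL-4. Once the signal sits comfortably above the quantification limit, repeat the titration and fit the IC50.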